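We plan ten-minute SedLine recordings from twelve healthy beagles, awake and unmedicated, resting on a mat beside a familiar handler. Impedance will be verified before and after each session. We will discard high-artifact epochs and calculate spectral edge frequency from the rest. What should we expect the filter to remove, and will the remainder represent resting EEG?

Poor contact through fur is the first thing most people would query, but your impedance checks cover it. A subtler issue with any automatic filter is whether it rejects the state you want to study, since a real signal that dwindles to almost nothing may be treated as a fault. SedLine sometimes does this in deeply anesthetized dogs, flagging suppressed EEG without movement, so that exclusion understates suppression.

That requires a cortex that falls nearly silent. Healthy, awake dogs given no drugs have continuous EEG, so there will be no suppressed periods to lose.

Expect moderate artifact, very roughly a tenth to a third, accompanied by plenty of muscle activity. The filter should mostly remove head movements and fidgeting, leaving the quieter rest that you want. Discard those epochs as planned, calculate spectral edge frequency for each dog, and report the usable time.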